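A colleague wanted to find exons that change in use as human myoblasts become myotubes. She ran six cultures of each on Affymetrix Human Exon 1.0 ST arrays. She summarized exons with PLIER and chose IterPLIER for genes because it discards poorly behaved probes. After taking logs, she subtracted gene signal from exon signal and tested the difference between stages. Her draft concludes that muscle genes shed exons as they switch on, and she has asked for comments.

Her processing could produce that conclusion without any change in splicing. The splicing index, SI = ΔE − ΔG, is the exon's log2 change minus the gene's. It cancels expression only if both estimates respond equally. IterPLIER gene changes tend to exceed PLIER exon changes, so too much is subtracted. Exons in induced muscle genes then look skipped, while exons in repressed genes look included. A stricter p-value will not remove this bias.

She should return to the CEL files and run `apt-probeset-summarize -a rma` twice, once with core probesets (`-s`) and once with core meta-probesets (`-m`). The output is already log2. After filtering for detected, uniquely hybridizing exons in genes expressed at both stages, she can repeat her subtraction and test.

Before rewriting, she should plot SI against ΔG and look for a correlation near zero. She should also tally skipped and included exons separately in induced and repressed genes. A split near 90:10 that flips with gene direction suggests an artifact. Any surviving candidates need RT-PCR, because removing the bias does not establish individual events.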